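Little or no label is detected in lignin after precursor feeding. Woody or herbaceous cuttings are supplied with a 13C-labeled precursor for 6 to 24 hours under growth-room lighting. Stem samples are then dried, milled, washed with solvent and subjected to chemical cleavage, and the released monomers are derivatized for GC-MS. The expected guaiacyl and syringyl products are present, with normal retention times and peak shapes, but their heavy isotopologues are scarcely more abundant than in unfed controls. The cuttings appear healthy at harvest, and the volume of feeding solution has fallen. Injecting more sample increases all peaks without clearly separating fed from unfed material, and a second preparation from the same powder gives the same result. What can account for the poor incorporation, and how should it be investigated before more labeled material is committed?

The likeliest cause is dilution by existing lignin, since a day's deposition in mature stems is tiny beside what is already present. Normal monomer peaks and repeatable results argue against a preparation fault. Investigate in this order, using retained material where possible.

1. Old lignin masks the label. Reanalyze by selected ion monitoring, confirming that the chosen fragments retain the labeled carbons. A single 13C is easily lost against natural isotope peaks, especially after silylation, whereas ring-13C6 has almost no background. Sample scraped developing xylem or internodes just finishing elongation, close to the fed end.

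2. The precursor misses the sampled tissue. Solution loss may reflect evaporation or delivery to leaves. Even with good uptake, a lignifying base can capture phenylalanine and leave little free label above the first couple of centimeters, though this may vary with species and precursor. Measure soluble label in the rinsed stem base, upper stem and leaves. If leaves dominate, remove some. If label stays at the base, sample there, and recut under water if uptake is slow.

3. The tissue makes little lignin from the precursor. Label in the precursor or its conjugates, but not in monolignols, points to this. Use actively growing plants, or try coniferin to bypass the early pathway.

Then run a pilot with three vigorous cuttings, unfed controls and a plant-free evaporation tube. Supply 0.5 to 1 mM ring-13C6 phenylalanine for 24 hours, follow with 48 hours on water, and compare developing xylem with whole stem, both in the basal 2 cm and higher up. Scale up only when enrichment clearly exceeds the variation among controls.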